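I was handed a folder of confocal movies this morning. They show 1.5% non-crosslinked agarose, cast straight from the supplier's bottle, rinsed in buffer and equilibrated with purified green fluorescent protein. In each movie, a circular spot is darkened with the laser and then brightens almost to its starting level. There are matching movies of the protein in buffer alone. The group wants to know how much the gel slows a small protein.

These curves arise when bleached molecules leave a spot and fluorescent neighbors move in. Recovery reports on whatever carries the fluorescence, so I should establish what that is.

If someone had coupled a dye to this agarose and washed it only in water, I would suspect leftover label, which can linger for weeks. I would then want the polymer dissolved in DMSO, precipitated and soaked in acetone, and retested. But this agarose came straight from the bottle, and the protein makes its own chromophore. There was no labeling reaction to leave dye behind. I can read the recovery as protein diffusion and analyze it normally.

1. I will subtract the background and divide the spot intensity by that of a distant unbleached region to correct for fading during imaging.
2. I will normalize each trace as R(t) = [I(t) − I₀]/[Ipre − I₀], taking Ipre from the baseline and I₀ from the first frame after the bleach.
3. I will take the plateau as the mobile fraction. A value near one makes sense for a small protein in such an open gel.
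4. I will find the time t½ at which R reaches half its plateau and measure the spot radius w. For a uniform disk refilling mainly from the sides, the diffusion coefficient is D ≈ 0.224w²/t½.
5. I will confirm that the bleach and the frame interval were both short relative to t½, and that the bleached region was roughly a column. Otherwise, I will fit a diffusion model starting from the measured bleach profile.
6. I will process the buffer movies identically, checking that temperature and optics match, and calculate D in gel divided by D in buffer.

That ratio, with its spread across separately cast gels, answers the group's question. The buffer rinse was adequate preparation, and I can start on the existing movies today.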